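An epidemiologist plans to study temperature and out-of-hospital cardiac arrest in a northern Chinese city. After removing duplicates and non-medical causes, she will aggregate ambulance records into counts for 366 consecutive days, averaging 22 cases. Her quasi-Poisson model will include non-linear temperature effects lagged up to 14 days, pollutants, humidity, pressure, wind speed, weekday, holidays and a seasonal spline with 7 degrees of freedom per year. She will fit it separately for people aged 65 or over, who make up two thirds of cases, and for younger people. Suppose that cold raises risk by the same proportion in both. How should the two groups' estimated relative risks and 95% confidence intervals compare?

Let's begin with what the model measures, which is the proportional change in daily counts after cold weather. Each group's baseline rate goes into its intercept, so having more cases buys precision without raising the relative risk. We have about 8,050 arrests, roughly 5,370 older and 2,680 younger. Standard errors on the log scale go as one over the square root of those counts.

Could something else mimic a cold effect? A respiratory outbreak might raise counts for days together, leaving correlated residuals that quasi-Poisson scaling does not fix. If cold did nothing, we would then see intervals excluding one too often. But season and lagged weather absorb much of that persistence, and at 7 to 15 cases a day, independent counting noise should dominate the remainder. A residual correlation of 0.1 between adjacent days would understate standard errors by roughly 10% at most. To erase the precision gap, we would need the older group's variance inflated twice as much as the younger group's, which is unlikely.

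So we expect the same relative risk apart from sampling error, with the younger group's interval about 1.4 times as wide on the log scale, or slightly less if the older counts are more overdispersed. Purely for illustration, a relative risk of 1.5 might carry limits of 1.1 to 2.0 in older people and about 1.0 to 2.3 in younger people. Significance in the older group alone would therefore not show greater susceptibility. We would compare them through the ratio of their relative risks, which should be compatible with one.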